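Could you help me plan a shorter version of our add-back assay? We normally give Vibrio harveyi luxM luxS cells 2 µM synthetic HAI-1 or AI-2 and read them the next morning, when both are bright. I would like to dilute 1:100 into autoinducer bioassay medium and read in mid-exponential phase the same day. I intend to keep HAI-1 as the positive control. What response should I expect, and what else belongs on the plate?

Make AI-2 your positive control, because at the earlier time HAI-1 may give about a thousandfold less light. Your strain still makes CAI-1, mostly near stationary phase, so your overnight HAI-1 wells may have been responding to two signals. Without that help, unoccupied receptors keep the shared relay phosphorylated and the cells nearly dark.

For the first run, combine D-HAI-1 and AI-2 in all pairings of 0, 0.1, 0.25, 1, 5 and 25 µM. Expect little further gain above 5 µM AI-2. Judge your HAI-1 by whether it boosts 0.1–0.25 µM AI-2, where roughly a doubling is plausible.

Express each well as R, the blank-corrected light per unit of optical density. Synergy means that R(both) is greater than R(HAI-1) + R(AI-2) − R(vehicle).

Labs do not all see the same pattern, so read that first plate both in mid-exponential phase and the next morning. The CAI-1 account also needs a direct test. Give HAI-1 to a triple synthase mutant with and without CAI-1, and see whether strong light requires both.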